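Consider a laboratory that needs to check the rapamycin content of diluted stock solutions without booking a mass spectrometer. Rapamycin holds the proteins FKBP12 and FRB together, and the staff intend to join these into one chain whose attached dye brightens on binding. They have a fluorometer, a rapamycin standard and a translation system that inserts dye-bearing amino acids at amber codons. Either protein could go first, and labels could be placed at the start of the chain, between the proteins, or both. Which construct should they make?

The signal from such a sensor is only the portion of quenching that binding removes. Tryptophan supplies that quenching at close contact, so FRB, with four tryptophans, belongs nearer the dye than FKBP12, with one.

Make a chain with one ATTO520 in a short N-terminal tag, about eight flexible residues, FRB, about fifteen flexible residues, FKBP12 and a C-terminal purification tag. Leave the linker unlabelled. A second dye benefits some antibody sensors but can weaken this one, possibly because the dyes quench each other in both states. Evidence covers only one linker position, so test any alternative against the single label.

Read 0.5 nM sensor in PBS with 0.05% Tween 20 and 1% BSA at 25 °C, with solvent alone (F0) and two minutes after adding 1 µM rapamycin (Fsat). Read the same concentration in 7 M guanidine hydrochloride with 100 mM DTT (Fden). The fraction released is (Fsat − F0)/(Fden − F0). Expect most quenching to remain, and brightening of roughly half. Finally, calibrate with a titration and a four-parameter logistic fit.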